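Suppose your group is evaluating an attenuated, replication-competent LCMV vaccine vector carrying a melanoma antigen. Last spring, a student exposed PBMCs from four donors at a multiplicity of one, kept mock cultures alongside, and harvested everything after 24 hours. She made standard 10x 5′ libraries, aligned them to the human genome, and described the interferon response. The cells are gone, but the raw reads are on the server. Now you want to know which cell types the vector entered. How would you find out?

You would realign the reads you already have. Some of you will object that arenavirus RNAs have no poly(A) tails, while the kit primes with oligo-dT, so surely we need custom primers and fresh blood. That reasoning would cost you a perfectly useful dataset. The unmodified kit captures these RNAs readily. Internal priming may explain it, though the mechanism is unsettled. The student saw no vector because her reference contained none.

So the step that matters most is to append the vector's NP, GP, L, Z and antigen coding sequences to the human reference as annotated genes. Align every sample to it, including mocks. Ideally you have at least 30,000 reads per cell.

Next, call a cell positive if any vector gene is detected. Within each donor and cell type, divide positives by total cells. Report depth-normalized NP among positives separately, because how many cells carry RNA and how much they carry can diverge. Expect roughly a third of monocytes to be positive, and very few lymphocytes. Since PBMCs are mostly lymphocytes, the overall fraction will be modest. If you later need rare dendritic subsets, enrich HLA-DR-positive cells before loading, and even then expect only dozens per subset among 3,000 cells.

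Now check your calls. Mocks should be negative, and signal should concentrate in monocytes and dendritic cells. A mock cannot reveal viral RNA floating in an exposed suspension, so inspect lymphocytes and empty droplets from exposed samples, and raise the threshold if their background is appreciable.

Finally, compare host responses among positive, exposed negative and mock cells within each type.

Remember that absolute sensitivity is unknown. A negative cell may be a missed infection, and a positive cell need not be productively infected. Custom primers become worthwhile only if signal stays poor despite independent evidence of infection, such as reporter flow cytometry.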